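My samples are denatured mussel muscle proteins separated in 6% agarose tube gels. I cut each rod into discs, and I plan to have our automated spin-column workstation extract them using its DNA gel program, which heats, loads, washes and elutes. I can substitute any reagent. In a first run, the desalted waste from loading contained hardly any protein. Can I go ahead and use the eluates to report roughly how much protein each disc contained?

You would probably report far too little protein. Clean waste suggests capture, but much of the captured protein can remain on the silica, whether a robot or a person runs the column.

Supply fresh DTT at about 1% in the dissolving mixture, so it is present before the heater starts. Having it only in the elution bottle will not restore the yield. Use final concentrations of 5 M NaI and 1 M NaCl, an absolute ethanol wash, and 0.1% SDS in 20 mM Tris, pH 8, to elute. Evidence is sparse, so calibrate recovery with a known load.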